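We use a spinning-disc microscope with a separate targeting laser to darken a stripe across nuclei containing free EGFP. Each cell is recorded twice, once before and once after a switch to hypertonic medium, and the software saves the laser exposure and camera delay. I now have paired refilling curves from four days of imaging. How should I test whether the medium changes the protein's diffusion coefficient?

Simulate your stripe with its true exposure and camera delay, and fit one component to each medium first. Add a slow pool only where it eliminates a residual pattern that repeats across days, especially just after bleaching. If it does, test the paired changes in fast D and slow fraction separately. Stripes, like spots, bleach lingering molecules most heavily, so a slow few percent can shift a single fitted D while the fast coefficient stays constant. Reports of this pool in free EGFP are inconsistent, which is why your own residuals must justify it.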